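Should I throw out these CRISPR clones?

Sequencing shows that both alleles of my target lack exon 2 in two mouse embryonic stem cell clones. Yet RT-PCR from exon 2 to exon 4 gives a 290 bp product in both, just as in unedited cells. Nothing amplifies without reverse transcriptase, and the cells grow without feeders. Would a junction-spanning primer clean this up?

Keep the clones until you know what that product is. A transcribed retrocopy, a spliced mRNA reinserted elsewhere in the genome, can retain both primer sites in a true knockout. It also has the exon junctions, so your proposed primer cannot exclude it, and no-RT controls miss its RNA.

Search the available mouse assemblies with your spliced mRNA for intronless matches, and align them with your gene. Then clone the band and sequence several inserts. Finding only copy-specific sequences supports the knockout, whereas parental sequence suggests contamination, misgenotyping or incomplete deletion.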